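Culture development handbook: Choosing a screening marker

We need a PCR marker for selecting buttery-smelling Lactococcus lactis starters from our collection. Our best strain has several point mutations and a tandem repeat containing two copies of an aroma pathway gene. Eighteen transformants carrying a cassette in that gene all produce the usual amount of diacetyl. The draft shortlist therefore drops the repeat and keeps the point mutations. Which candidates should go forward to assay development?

Keep the repeat on the shortlist until you know which copies were tested. Knockouts may come almost entirely from one copy while the other drives aroma, so dropping it could discard your best marker.

1. Genotype all eighteen clones by position, since the shortlist depends on this. Combine a primer beyond the cassette site with an upstream primer outside the repeat for the first copy, or a junction-spanning primer for the second. Set aside clones that lost the repeat.

2. Count only independent transformants, because siblings repeat one event. Even twelve without a hit leave that copy's share anywhere from zero to 22% at 95% confidence. Such imbalance is not known to be general.

3. Compare diacetyl between both mutant classes if available. Otherwise, attempt position-specific targeting, which is not guaranteed to work.

4. Assess an unhit second copy with promoterless, native-promoter and junction-plus-promoter reporters, confirming similar growth so that signals are comparable.

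5. Advance the junction as a provisional marker if it boosts expression. Causation still needs the missing knockout.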